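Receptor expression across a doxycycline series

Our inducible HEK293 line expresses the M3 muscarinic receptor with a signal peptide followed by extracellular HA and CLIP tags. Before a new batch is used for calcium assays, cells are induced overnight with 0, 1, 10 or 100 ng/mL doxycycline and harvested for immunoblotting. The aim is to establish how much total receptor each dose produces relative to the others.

1. Probe with an anti-SNAP antiserum that recognizes CLIP. This choice matters most, because anti-HA can miss the predominant mature, N-glycosylated receptor even after denaturation, while showing a convincingly inducible immature band.
2. Include parental cells to identify nonspecific bands, and a culture given about 6 µM tunicamycin throughout induction to prevent N-glycosylation.
3. Solubilize in 1% Triton X-100 and 0.5% deoxycholate with protease inhibitors. Heat cleared lysates in reducing sample buffer at 60–65 °C, since boiling can aggregate receptors, and run a 4–12% Bis-Tris gel.
4. Assign bands on the anti-SNAP/CLIP blot, where both forms are visible. Tunicamycin should replace the mature band, near 110 kDa, with a faster one.
5. Subtract background and calculate total receptor as (mature + immature) / loading signal. Also record mature / (mature + immature), because processing may change with dose.
6. Check the trend by near-saturating radioligand binding to membranes, which measures binding-competent receptor without antibodies.

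Evidence for the anti-HA failure is qualitative and limited to one construct and reagent. Accept your anti-HA only if both antibodies give matching patterns on identical lysates.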